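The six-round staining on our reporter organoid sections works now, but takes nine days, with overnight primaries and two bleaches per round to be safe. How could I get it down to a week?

I would keep the overnight primaries and fit everything else into one round per day. Six overnights then finish on day seven, with little change to a protocol that works.

1. On day one, prepare and block the sections, image the background and reporter, and apply the first primaries.
2. On days two to six, wash, apply any secondaries for an hour, wash again and image by early afternoon. Bleach, wash and start the next primaries that evening.
3. On day seven, finish and image round six, skipping the final bleach.

The second bleach is the first thing I would cut to make room. On a spare section carrying your brightest markers, image after one bleach and again after two, at your normal exposures. If one reaches background, drop the second, keeping it only for rounds that need it. Fluorescent proteins can survive chemical bleaching, so compare with your day one image before blaming leftover dye.

If imaging takes too long or you need a spare day, try your two strongest rounds with primaries for one to two hours at room temperature. This often works on thin sections, while weak targets and thick sections are better left overnight. Compare against your current staining before committing samples, and save the stage positions so you only have to find each organoid once.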